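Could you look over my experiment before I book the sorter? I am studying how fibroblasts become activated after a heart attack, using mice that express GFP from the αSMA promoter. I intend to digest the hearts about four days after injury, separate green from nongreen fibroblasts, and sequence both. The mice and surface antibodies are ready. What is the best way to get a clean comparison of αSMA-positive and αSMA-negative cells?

Your biggest risk is the nongreen tube. At day 4, expect most green cells to contain αSMA, but only about one αSMA-positive cell in five to be green. Most myofibroblasts would land in your control and dilute the differences, while the green ones might be unrepresentative. Stricter gates cannot find cells with no signal. Reporter lag is the likely cause, though the evidence is thin and comes from one line, so test your own mice.

Start with a pilot on your exact harvest day. Co-stain GFP and intracellular αSMA in fibroblasts, excluding immune, endothelial and mural cells. Set thresholds with injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts, all processed identically.

Next, measure s, the fraction of αSMA-positive cells showing GFP; v, the fraction of green cells containing αSMA; and p, the fraction of fibroblasts containing αSMA. Contamination of the negative gate is c = p(1 − s) / (1 − ps/v). If half your fibroblasts contain αSMA, expect nearly half that gate to be myofibroblasts.

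Sort live on GFP if s and v exceed 90% and c is below 10%, treating these as working targets. Otherwise, you have three choices.

If timing is flexible, validate a later day. Agreement should be good by about day 10, although the biology will have moved on.

If day 4 matters, sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors present. Collect antibody-positive and antibody-negative fibroblasts, keeping green cells out of the negative group. This workflow is unproven here, so pilot RNA quality and use fixation-compatible extraction and library kits.

If you need early cells alive, report the comparison as reporter-positive cells versus a mixed population.

Before sequencing, check both fractions for αSMA protein and Acta2 RNA, especially the negative one. Rerunning GFP only tests the sorter.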